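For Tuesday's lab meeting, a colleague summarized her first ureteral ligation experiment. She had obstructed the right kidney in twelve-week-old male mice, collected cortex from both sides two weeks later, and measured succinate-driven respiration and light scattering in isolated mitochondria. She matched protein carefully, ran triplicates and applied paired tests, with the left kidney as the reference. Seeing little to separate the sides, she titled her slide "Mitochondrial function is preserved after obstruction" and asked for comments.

The title goes beyond the design. Two weeks of obstruction can substantially impair mitochondria in the opposite kidney, which filters more and shares circulating injury signals. Pairing cancels any damage common to both, however good the triplicates.

She should retitle the slide "No difference detected between kidneys" and state that both could be affected. To find out, she needs a fresh cohort with time-matched, sham-operated mice, processing all three kidney groups together. Obstructed minus sham, with its confidence interval, estimates the effect of obstruction. Contralateral minus sham tests her original reference.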